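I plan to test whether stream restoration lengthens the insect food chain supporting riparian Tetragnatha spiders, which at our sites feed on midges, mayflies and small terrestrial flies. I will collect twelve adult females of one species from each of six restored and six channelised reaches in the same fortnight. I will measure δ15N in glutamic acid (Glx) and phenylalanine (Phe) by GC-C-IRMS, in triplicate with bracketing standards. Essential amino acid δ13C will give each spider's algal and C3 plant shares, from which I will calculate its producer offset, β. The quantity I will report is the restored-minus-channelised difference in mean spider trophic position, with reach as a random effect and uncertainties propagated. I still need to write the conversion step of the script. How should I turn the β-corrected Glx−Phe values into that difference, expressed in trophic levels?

The conversion needs a value for how much the Glx−Phe spacing widens at each feeding step. The conventional 7.6‰ comes largely from aquatic consumers that excrete ammonia, whereas my spiders excrete mainly guanine and eat protein-rich prey. Their glutamate could well be enriched by a different amount, which makes it tempting to divide by a spider-specific value.

But which steps am I actually comparing? Every spider sits exactly one transfer above its prey, so any extra chain length must lie among the insects and their food. If x is Glx−Phe minus β, with β defined as Glx−Phe in the producers, then spider trophic position is 2 + (x − S)/D, where S is the spider's own enrichment and D is the enrichment per step below it. Subtracting the channelised mean from the restored mean removes both the 2 and S. An unusual spider value would shift the absolute positions and leave my difference alone. Dividing by it would wrongly rescale the insect steps.

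That cancellation requires S to be similar in both reach types. One species, one sex, one life stage and one fortnight make this likely, and midges, mayflies and small flies should not differ enough in protein quality to upset it much. A shift from terrestrial to aquatic prey could mimic a longer chain, since algae and C3 plants have very different offsets, but my individual β values already address that.

This leaves D, which describes small invertebrates eating algae, plant material or each other. For those, 7.6‰ is a reasonable estimate. A shared error in it would change the size of the contrast proportionally without changing its sign, so I am confident in the form of the conversion and moderately sure of its scale.

I will use the ordinary conversion. The script will fit x against restoration status with reach as a random effect, then divide the restored-minus-channelised coefficient by 7.6‰. In the planned propagation, I will allow D a standard deviation of about 1.2‰ and draw it once per iteration for all spiders, since its uncertainty does not shrink with sample size.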